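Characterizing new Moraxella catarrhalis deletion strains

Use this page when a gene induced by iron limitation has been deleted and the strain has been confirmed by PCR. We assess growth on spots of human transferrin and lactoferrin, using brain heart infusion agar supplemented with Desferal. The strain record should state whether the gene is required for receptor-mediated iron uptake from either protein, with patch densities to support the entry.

1. Pour plates spanning 10–50 µg/ml Desferal. One lawn-free concentration is insufficient, because transferrin can still support receptor-independent patches there and conceal an essential gene.
2. Grow the parent, candidate, and tbpA and lbpA nulls to log phase. Skip iron starvation, which only weakens growth.
3. Spread 100 µl at OD600 0.05. Apply 5 µl of each iron-loaded protein at 50 mg/ml, plus buffer and non-host transferrin to check specificity.
4. Read the nulls first, as everything else depends on them. A concentration qualifies when the parent grows strongly and the matching null does not grow. Typical windows are 30–50 µg/ml for transferrin and 20–50 for lactoferrin. These are visual estimates from a single background, so trust your controls over them.
5. Measure the candidate at both edges of each window. Suspend each patch in 1 ml of buffered saline and read OD600, with five or six replicates to reveal partial defects.
6. Record defects affecting both proteins, or only the upper edge, as possibly indirect. High Desferal can make accessory genes appear essential, so follow up with double mutants and complementation.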